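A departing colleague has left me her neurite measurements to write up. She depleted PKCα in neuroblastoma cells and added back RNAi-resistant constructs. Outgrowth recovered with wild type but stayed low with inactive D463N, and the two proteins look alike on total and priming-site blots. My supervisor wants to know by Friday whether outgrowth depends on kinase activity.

A kinase mutant can be folded and primed yet lack more than catalysis. D463N binds ATP at least a thousand times less tightly than wild type and behaves differently in cells, whereas inactive D463H can imitate or outdo wild type. On Friday I can report only a failed rescue, caused by either inactivity or altered conformation. I will then titrate ATP binding and compare both mutants with wild type and vector at equal expression. Outgrowth with either would make catalysis dispensable in that setting. Since other groups' findings conflict, I will check which mutant is regulated normally in our cells.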